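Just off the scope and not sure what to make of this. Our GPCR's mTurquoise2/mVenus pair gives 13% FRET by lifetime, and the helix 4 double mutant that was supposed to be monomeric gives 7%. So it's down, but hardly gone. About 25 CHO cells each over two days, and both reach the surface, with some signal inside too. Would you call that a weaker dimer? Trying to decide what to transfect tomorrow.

Not yet. Membrane crowding alone can give 7%, so the mutant could be fully monomeric. It could also be a weaker dimer, or simply have less acceptor at the surface.

Tonight, reanalyse only the plasma membrane and plot each cell's FRET against mVenus intensity. If the mutant stays lower at matched intensity, expression doesn't explain the drop. Check too that the 7% used the mutant's own donor-only lifetime. A mutation can sometimes lengthen that baseline despite normal trafficking, and a wild-type reference would then underestimate FRET.

Tomorrow, transfect both pairs with fixed donor DNA at 1:1, 1:2 and 1:4, each donor alone, and each donor with a monomeric membrane control such as CD86-mVenus over the same range. A mutant that overlaps that control has no detectable dimer. One that approaches wild type at high expression suggests weaker binding, while a lower plateau could mean altered geometry. If you lack CD86, membrane-anchored mVenus is a reasonable stopgap.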